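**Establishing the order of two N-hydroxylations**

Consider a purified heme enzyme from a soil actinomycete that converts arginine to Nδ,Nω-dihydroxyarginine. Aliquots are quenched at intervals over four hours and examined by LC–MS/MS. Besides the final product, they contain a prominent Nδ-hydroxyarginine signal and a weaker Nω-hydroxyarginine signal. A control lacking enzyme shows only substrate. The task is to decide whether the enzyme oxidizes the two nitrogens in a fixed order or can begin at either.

Two monohydroxy isomers seem to imply two routes. However, dihydroxyarginine can lose a hydroxyl spontaneously, and losing the one installed first leaves an isomer the enzyme may never make. An ordered enzyme then looks unselective. The control cannot expose this because it contains no dihydroxyarginine. The essential test is to watch the quenched sample change.

1. Quench each aliquot, remove the protein and analyze promptly, with the same delay every time.
2. Measure the isomers separately. They can coelute, so use diagnostic fragments verified with standards.
3. Keep those same supernatants at room temperature and rerun them after several hours, a day and a week. Correct for evaporation and drift with an internal standard.
4. Identify what grows as dihydroxyarginine declines. With the protein gone, that growth is nonenzymatic.
5. Ask whether it explains the fresh samples. Assuming first-order decay, fit the calibrated dihydroxy concentration to D(t) = D₀exp(−kt). For each isomer, calculate f as isomer gained divided by D lost. Breakdown contributes roughly f·k·∫D dt, where the integral is the area under the dihydroxy curve through incubation and handling. A clear excess suggests another source, although decay may differ before quenching.
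6. Offer each monohydroxy isomer to the enzyme to see which it converts. Also inspect the earliest samples, where a breakdown product should lag behind dihydroxyarginine.

If the Nδ isomer leads and breakdown accounts for the Nω isomer, draw arginine → Nδ-hydroxyarginine → dihydroxyarginine. Add a dashed arrow onward to Nω-hydroxyarginine marked "proposed nonenzymatic breakdown." A direct arrow from arginine to that isomer requires independent evidence.

Support for this interpretation is thin, and extensive loss over a week says little about loss within hours, which is why steps 5 and 6 matter. Some enzymes, including nitric oxide synthase, attack Nω directly. Breakdown is an unlikely explanation if the isomer precedes the dihydroxy product, or if that product survives both assay and handling.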